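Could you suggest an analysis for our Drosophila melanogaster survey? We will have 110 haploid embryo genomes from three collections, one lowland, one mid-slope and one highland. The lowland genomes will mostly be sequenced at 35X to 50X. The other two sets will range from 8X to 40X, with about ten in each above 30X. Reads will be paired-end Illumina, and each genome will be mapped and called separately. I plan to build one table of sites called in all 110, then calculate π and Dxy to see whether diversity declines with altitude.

Your shallow genomes are concentrated in the two upper collections, so depth alone could produce a decline with altitude. Shallow genomes look too similar to other genomes and especially to the reference, even when they have nearly as many called sites as deep ones.

The table of sites called in all 110 would make the bias worse. Sites with missing calls are disproportionately variable, so expect to lose most of your variation and to see the reference become each genome's nearest relative. The depth trend would weaken too, giving the appearance of a repair. Here is what I would do.

1. Quality-mask each genome by itself, retaining confident invariant calls as well as variants.
2. For every pair, divide the number of differences by the number of sites called in both. Average within collections for π and between collections for Dxy. Calculate each genome's distance to the reference in the same way.
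3. Repeat those calculations using your all-110 table.
4. For both versions, plot each genome's mean distance to its own collection, and its distance to the reference, against mean depth. Ancestry can imitate a depth effect, so if you pool the collections, use distance to a panel about equally related to all three.
5. Compare the heights of the curves. Discard the table if it lowers per-site diversity or shifts genomes toward the reference, however flat its curve is. Requiring 109 of 110 also loses variation.
6. Find where the unfiltered curve turns from steep to gentle. Above 25X works in such flies, but use your own bend.
7. Recalculate from genomes above that depth, with no completeness threshold, and replot.

Expect a modest slope to remain, and remember that these plots cannot exclude a bias common to every genome. Report an altitude effect only if it clearly exceeds what that slope would produce across the remaining depth differences.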